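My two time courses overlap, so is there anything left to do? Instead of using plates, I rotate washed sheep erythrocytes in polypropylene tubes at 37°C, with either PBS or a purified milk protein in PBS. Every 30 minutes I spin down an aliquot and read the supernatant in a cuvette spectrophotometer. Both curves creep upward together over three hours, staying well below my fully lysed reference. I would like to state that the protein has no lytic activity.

**Best answer:** You need one more tube. Washed cells can deteriorate in PBS alone, whereas added protein often protects them. Your curves could overlap because one reflects unprotected cells and the other reflects slow lysis by your sample. Tubes and cuvettes do not remove that ambiguity.

Repeat with bovine serum albumin (BSA) in PBS, matched to your protein's concentration and rotated identically. At every time point, convert absorbance to percent lysis with 100 × (A_sample − A_BSA) / (A_lysed − A_BSA). Plot PBS separately, and base any claim of inactivity on the albumin curve.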